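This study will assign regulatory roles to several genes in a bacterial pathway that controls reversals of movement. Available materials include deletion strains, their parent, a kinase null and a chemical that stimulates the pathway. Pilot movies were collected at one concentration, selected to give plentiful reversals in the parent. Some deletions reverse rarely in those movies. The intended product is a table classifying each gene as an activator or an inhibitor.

No gene will be classified from the pilot concentration alone. Removing an inhibitor can increase switching under weak stimulation yet shut it down under strong stimulation, making the strain resemble a kinase null.

**Dose response.** The primary analysis will compare every genotype from zero stimulus through the parental plateau, with closer sampling around half the plateau dose. Curves will be allowed to fall as well as rise. Where a mutant crosses the parent, differences will be reported separately on each side. Crossover doses will be estimated from these data, since they may shift with assay conditions.

**Rescue.** Each strain whose switching collapses will be retested after removal of a nonessential amplifier, alongside the amplifier single mutant. This comparison carries the most interpretive weight because the explanations make different predictions. Reducing an excessive signal should restore reversals, while reducing an insufficient one should not.

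**Toxicity.** A hyperactive receptor will replace the chemical in the parent and the affected mutants. Collapse that appears only when receptor and deletion are combined cannot be attributed to the chemical.

**Scoring.** Frequency will equal verified reversals divided by tracked time. For slow surface movement, cells will be imaged about every 15 seconds for at least 10 minutes. A direction change will count only when a polarity marker switches poles, so that slipping does not obscure comparisons with the null.

**Classification.** A gene will be called an inhibitor if its deletion raises switching at low stimulus and any high-stimulus collapse is relieved by weakening the pathway. It will be called a likely activator if switching is reduced across the responsive range and is not rescued. Other patterns will remain unassigned.

**Limits.** Excess signaling will be reported as a genetic inference without a molecular mechanism. Inversion occurs in Myxococcus Frz signaling, but it will be treated here as a hypothesis to test.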